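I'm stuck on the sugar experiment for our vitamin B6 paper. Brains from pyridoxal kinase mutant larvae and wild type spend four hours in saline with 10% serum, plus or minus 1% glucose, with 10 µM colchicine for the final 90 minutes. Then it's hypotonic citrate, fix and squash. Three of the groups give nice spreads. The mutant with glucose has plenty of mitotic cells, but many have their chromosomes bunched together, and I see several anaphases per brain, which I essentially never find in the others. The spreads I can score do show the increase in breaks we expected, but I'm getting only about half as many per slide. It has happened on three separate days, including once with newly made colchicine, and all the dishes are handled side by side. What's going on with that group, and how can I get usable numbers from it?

In glucose, many pyridoxal kinase mutant cells keep their spindles despite colchicine and escape arrest, possibly because tubulin loses its terminal tyrosine and microtubules become more stable. Three repeats, fresh drug and well-behaved neighbouring dishes largely exclude stock or handling problems.

Give all four groups 1.7 mM tyrosine (0.31 mg/mL) for the full four hours, dissolving it in warm saline and cooling before adding serum. It roughly halves the resistance, though alleles may differ. Your existing counts should remain usable, but score glucose-treated mutants without tyrosine to confirm breakage is unchanged. Pyridoxal phosphate also improves arrest but suppresses breakage, so reserve it for rescue controls.

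Tubulin staining of treated brains, fixed in formaldehyde without hypotonic, will show whether spindles persist. Expect some even with tyrosine. If spreads stay poor:

1. Compare 10, 50 and 100 µM colchicine, or try nocodazole at about 10 µM, though neither is an established fix. Use the lowest effective dose for all four groups.
2. The checkpoint may be failing, with separated sisters resembling anaphases. Look for scattered single chromatids rather than two poleward groups. A 45 to 60 minute arrest may reduce their share.
3. Damaged chromosomes may be sticking together. Look for fusions and bridges, and try a couple more minutes in hypotonic.

Add a wild type and mutant pair with equimolar sorbitol (about 55 mM) to check for an osmotic effect.

If nothing improves the yield, double the brains for that group and score blind, treating each brain as a replicate. Report the unscorable fraction and anaphase frequency too, because losing the most damaged cells could make you underestimate breakage.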